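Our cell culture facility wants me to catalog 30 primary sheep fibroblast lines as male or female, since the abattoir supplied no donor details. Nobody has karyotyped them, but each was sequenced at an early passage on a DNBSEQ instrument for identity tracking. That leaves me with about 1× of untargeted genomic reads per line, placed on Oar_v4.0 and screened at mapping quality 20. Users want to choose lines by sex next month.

Ordinarily I'd require an X-to-autosome ratio above 0.80 for XX, but that human rule rejects typical ewes on this assembly. Changing sequencer or culturing cells leaves the reference unchanged, so I anticipate females near 0.74 and males near 0.42.

I'll average each line's 26 length-corrected X-to-autosome read ratios and attach an interval of ±1.96 × SD/√26. After confirming two groups on a plot, I'll draw thresholds between them, beginning with whole intervals above 0.65 for XX and below 0.50 for XY. Those values may need adjusting for this instrument, which known-sex DNA would reveal.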